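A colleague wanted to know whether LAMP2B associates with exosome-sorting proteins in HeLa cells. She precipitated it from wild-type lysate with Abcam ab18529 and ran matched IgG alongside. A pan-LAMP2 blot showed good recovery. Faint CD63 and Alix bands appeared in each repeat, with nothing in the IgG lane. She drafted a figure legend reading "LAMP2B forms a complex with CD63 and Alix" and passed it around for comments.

The legend should wait, because ab18529 can also precipitate substantial LAMP2A, which associates with both CD63 and Alix. Her faint bands may belong to that isoform. Such carryover would be reproducible and absent from IgG, and a pan-LAMP2 blot cannot separate the co-migrating isoforms.

Her most useful next step is to blot the eluate with the LAMP2A antibody ab18528, beside an anti-LAMP2A pulldown from an equal portion of lysate. The evidence for cross-reactivity is qualitative and limited to one human cell line, so this also tests her own antibody lot.

If LAMP2A is present, she should treat the pulldown as mixed and repeat it after removing only LAMP2A by targeting exon 9A. LAMP2B, CD63 and Alix must remain in the input. A partner that then drops out depends on LAMP2A. She can assign a partner to LAMP2B if it persists without LAMP2A and disappears in cells lacking LAMP2B.

Until then, the legend for a mixed pulldown should say that the proteins "co-precipitated with an anti-LAMP2B antibody that also recovers LAMP2A."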